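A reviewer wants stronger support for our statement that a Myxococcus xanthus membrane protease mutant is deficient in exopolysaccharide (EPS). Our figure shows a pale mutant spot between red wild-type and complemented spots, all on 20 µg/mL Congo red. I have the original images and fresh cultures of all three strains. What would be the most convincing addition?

Most people would quantify the redness, but that cannot separate low EPS from poor growth. Even 20 µg/mL Congo red can inhibit an envelope mutant, and complementation rescues that too.

Add plating efficiencies instead: from triplicate serial dilutions, divide each strain's titer with Congo red by its titer without. Also show separate 0.5% agar plates containing calcofluor white (50 µg/mL) and trypan blue (20 µg/mL), with comparable growth and an EPS-negative control. Keep your statement if both stain weakly. If staining is normal and mutant survival falls, revise it to Congo red sensitivity.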